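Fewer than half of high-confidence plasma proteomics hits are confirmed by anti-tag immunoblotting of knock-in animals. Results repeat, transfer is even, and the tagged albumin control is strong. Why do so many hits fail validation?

My best bet is that your blot is missing real plasma proteins. Albumin circulates at around 30 mg/ml, while mass spectrometry can identify proteins at ng/ml levels, so your control says little about sensitivity.

The miss rate could be half or more, but depends on your assay. Estimate it by blotting at least five similarly tagged, known plasma proteins spanning your hits' abundance, size and processing, beside wild-type plasma. If a similar fraction fails, your list may be sound, though so few controls give only a rough estimate. If nearly all appear, false hits become more plausible.

I'd consider these causes, in order:

1. There is too little target. At 10 ng/ml, a lane with 0.5 µl of plasma contains only 5 pg. Immunoprecipitate from 50 to 200 µl with anti-tag beads, using homozygotes where possible.
2. Processing removes the tag. Secreted proteins lose signal peptides and often propeptides or terminal residues, while shed receptors leave their cytoplasmic tails behind. Map your peptides against the tag position and known cleavage sites, then retag within the circulating portion.
3. The tag impairs expression, folding or secretion. If discovery used wild-type animals, the protein may really be missing from knock-in plasma. Try the other terminus or a smaller tag.
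4. The band is hidden or misplaced. Albumin and IgG obscure the 50 to 70 kDa region, glycosylation smears bands, and small proteins can pass through the membrane. Use a directly conjugated anti-tag antibody, PNGase F or a 0.2 µm membrane, respectively.
5. Some hits reflect collection or assignment errors. Platelet and red cell proteins vary between bleeds, and shared peptides can implicate the wrong paralog. Match the collection protocols and require two unique peptides.

First, rank the hits by estimated abundance in your proteomics data, since mRNA levels may not predict detection. If failures cluster at the bottom, sensitivity is the likely answer. Confirm your limit by titrating a tagged standard into wild-type plasma.

Then run targeted mass spectrometry for a few failures in wild-type and knock-in plasma. Similar levels in both point to detection or tag removal, while loss only in the knock-in implicates the allele. Blotting the source tissue helps distinguish poor expression from retention.

For stubborn candidates, validate with isotope-labeled peptide standards or an ELISA against the native protein. A negative tag blot alone doesn't justify discarding them.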